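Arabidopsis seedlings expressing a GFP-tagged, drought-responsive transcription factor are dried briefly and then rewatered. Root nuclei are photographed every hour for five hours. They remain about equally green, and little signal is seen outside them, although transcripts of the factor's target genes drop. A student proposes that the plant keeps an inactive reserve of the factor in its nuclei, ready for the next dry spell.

Begin by freezing roots at every imaging time for an anti-GFP Western blot that separates the whole fusion from free GFP.

**1. Why are the photographs insufficient?**

Protease-resistant GFP can keep fluorescing after the factor is destroyed, so the supposed reserve could be leftover tag. Dark cytoplasm is no guarantee. Nuclear retention of free GFP is suspected in one fungus, whereas it often diffuses out elsewhere. Image GFP-only roots to check its distribution.

**2. How is the blot done?**

Extract cold with protease inhibitors, load about 20 µg per lane, and keep the membrane down through 27 kDa. Include untagged roots, a small GFP-only load and a stable fusion as an extraction control. Using unsaturated bands, divide full-length signal by all GFP-specific signal.

**3. Which outcome supports a reserve?**

The intact fraction should stay high and the loading-normalized full-length band should hold steady, with nuclear fractions confirming its location. A shrinking full-length band means that the factor is being lost, however green the nuclei look. Without blots, its amount remains undetermined.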